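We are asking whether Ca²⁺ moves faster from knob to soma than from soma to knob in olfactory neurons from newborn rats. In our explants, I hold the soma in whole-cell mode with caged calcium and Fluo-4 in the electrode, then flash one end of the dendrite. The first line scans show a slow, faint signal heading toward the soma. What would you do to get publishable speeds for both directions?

Filling through an electrode is the customary way to fix concentrations, but it can distort both speeds. The cage chelates Ca²⁺, and its constant renewal at the soma probably soaks up signals heading there. Your slow front could therefore be an artifact.

Repeat the measurement in unpatched neurons. Dilute 4 mM DMSO stocks of NP-EGTA AM and Fluo-4 AM to 20 µM each in DMEM plus 250 µM sulfinpyrazone. Give the explants 40 minutes at 37°C, wash three times with L-15, and image confocally at once at room temperature. Aim a 5 µm UV spot at either end, increasing the exposure from about 5 ms only until the opposite end responds. Express each pixel's change as a fraction of its preflash mean, then take the slope of distance versus half-rise time.

Because ester uptake varies, match directions by batch and response size. The evidence for this artifact is limited and comes from hair cells, so let your intact neurons show whether any true asymmetry remains.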